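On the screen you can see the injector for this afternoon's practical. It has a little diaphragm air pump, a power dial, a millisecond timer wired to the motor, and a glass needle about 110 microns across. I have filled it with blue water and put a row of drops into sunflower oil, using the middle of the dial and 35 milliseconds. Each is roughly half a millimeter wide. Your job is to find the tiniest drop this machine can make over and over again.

Most of you will want to turn that dial down. Turn it all the way up, and make the pulse very short.

Think about the meniscus. It holds back the water until the pressure passes twice the interfacial tension divided by its radius. Meanwhile, your motor has to get moving and pump up the tube. Our best explanation, still unproven, is that a feeble push creeps over that barrier at an unpredictable moment. By the time you have allowed long enough for every shot to work, you have roughly doubled your drop.

So begin at full power and ten milliseconds. Take a picture of five drops next to a scale. Cube each diameter in millimeters, multiply by pi and divide by six, and you have microliters. Now trim a millisecond or two and do it again. Once you see misses or wildly uneven drops, retreat to your last good timing and prove it with another batch. If you see a jet, ease off the dial.

You might reach about 25 nanoliters, but few rigs have been characterized, so trust your own photographs.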